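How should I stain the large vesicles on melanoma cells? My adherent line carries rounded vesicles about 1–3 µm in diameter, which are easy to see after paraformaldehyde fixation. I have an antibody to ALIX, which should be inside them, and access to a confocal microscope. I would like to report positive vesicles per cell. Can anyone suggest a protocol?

The choice that matters most is detergent strength. Standard 0.1% Triton X-100 can leave you with beautifully stained cells that have lost their vesicles. Fixed macrophages can shed theirs in a mixture as weak as 0.01% SDS and 0.004% Triton.

Start with PBS containing 0.0015% SDS and 0.0006% Triton. Leave it on the fixed cells for 8 minutes at room temperature, then rinse once without rocking or squirting the coverslip. Block in 5% serum and give each antibody an hour, omitting detergent from all remaining steps. Count positive bodies over 0.5 µm in z-stacks, rejecting any with DAPI-stained nuclear fragments.

Even this can remove roughly half, so your figure will understate what was there. To estimate retention, divide transmitted-light vesicles per cell after staining by the value just after fixation.

The recipe comes from one macrophage line and one marker, so check it on melanoma cells. If ALIX signal does not exceed your no-detergent and isotype controls, increase the detergents slightly. The detaching mixture is only about sevenfold stronger, so stay well below it.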